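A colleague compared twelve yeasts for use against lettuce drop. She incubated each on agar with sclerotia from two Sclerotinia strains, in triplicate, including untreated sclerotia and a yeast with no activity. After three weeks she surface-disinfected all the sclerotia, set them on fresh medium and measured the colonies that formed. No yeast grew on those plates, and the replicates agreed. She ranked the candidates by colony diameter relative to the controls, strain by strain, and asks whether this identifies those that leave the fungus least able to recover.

These colonies grew on fresh medium with no yeast present, so their diameters already measure recovery. Colony size is misleading when it is read beside a living antagonist, where a stalled fungus and a dead one can score alike, and then a separate transfer is needed. Here the exposure had ended before the measured growth began, and no yeast carried over to prolong it. Both strains and the inactive control are accounted for as well. Her ranking answers her question, and she can use it as it stands.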